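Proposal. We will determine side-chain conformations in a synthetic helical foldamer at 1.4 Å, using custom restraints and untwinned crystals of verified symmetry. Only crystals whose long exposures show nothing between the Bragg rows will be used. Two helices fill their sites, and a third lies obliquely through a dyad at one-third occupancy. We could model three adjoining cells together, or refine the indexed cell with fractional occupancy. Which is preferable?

Review. A missed larger lattice is the natural objection, but your long exposures address it.

More important is that one volume houses competing orientations. The crystal average blends these, leaving fragments that can be joined up wrongly. Your third helix could acquire its mate's side-chain density and yield a false conformation.

I favour the first option as temporary scaffolding, although its benefit for foldamers is unproven. Arrange helix, mate and vacancy in a clash-free tripled cell that obeys your space group, with all molecules fully occupied. Reindex as (3h, k, l) if tripling a. Extend the existing free-R flags across unmeasured reflections, so that REFMAC5 fills them in, which should resolve the overlap. Regenerate the ordered helices' translated copies every round, with NCS restraints and close geometry checks.

Then collapse to the indexed cell, return the third helix and its solvent to 0.33, and refine once against the original data. Deposit this version, checking R-free and difference density to see whether the conformations hold.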